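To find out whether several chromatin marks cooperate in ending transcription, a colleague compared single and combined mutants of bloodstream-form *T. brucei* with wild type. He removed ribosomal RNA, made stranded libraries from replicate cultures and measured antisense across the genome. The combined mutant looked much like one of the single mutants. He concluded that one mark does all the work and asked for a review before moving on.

Antisense coverage arises from a mixture of RNAs, and library preparation determines which of them get counted. Removing rRNA leaves transcripts with and without poly(A) tails, whereas oligo(dT) enriches the tailed ones. In wild-type *T. brucei*, the first route yields roughly ten to a hundred times as much antisense, despite similar sense coverage.

The two routes consequently expose different defects. Depletion shows the widespread increase caused by removing H4v. Selection shows the peaks near termination sites caused by removing base J, which are probably too small a share of depleted antisense to move its total. Cells lacking H3v, H4v and J can even look like an H4v knockout after depletion while differing throughout their units after selection. His matching profiles therefore do not show that the other marks are dispensable.

He should return to at least three RNA samples per strain and obtain a matched pair of stranded libraries from each, one oligo(dT)-selected and one depleted and random-primed. This matters far more than adding reads. Ideally, a J-null line would serve as the positive control for selection, and an H4v knockout for depletion.

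Next, he should count each strand chromosome-wide in 5 kb windows spaced 1 kb apart, using wider windows where coverage is poor. Unit direction defines antisense, so readthrough between units facing the same way will count as sense. Each mutant should be divided by the wild type from the same preparation, in reads per million mapped reads. An antisense-based denominator would conceal a general increase.

With the ratios plotted against unit boundaries, he can assess terminal peaks and broad gains separately, confirm stable sense coverage and report each result by fraction. The background difference is only loosely established, so he should check it in his wild-type pairs. Any effect unique to poly(A) RNA could involve processing or stability, and separating those from readthrough takes a nascent RNA assay.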